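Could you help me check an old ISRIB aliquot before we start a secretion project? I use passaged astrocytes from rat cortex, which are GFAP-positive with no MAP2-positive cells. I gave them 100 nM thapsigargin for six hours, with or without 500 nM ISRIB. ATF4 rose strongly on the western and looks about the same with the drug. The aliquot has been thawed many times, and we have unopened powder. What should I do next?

Your blot is a fair reason to suspect the aliquot. Persistent ATF4 can be misleading in primary cortical neurons, where ISRIB may partly restore translation without much lowering that protein. Labs disagree about that behavior, so anyone growing neurons should check both outputs. Your cultures contain no MAP2-positive cells, though, and ISRIB is expected to suppress ATF4 in non-neuronal cortical cells. An ordinary western comparing old and fresh stocks is the right test.

1. Check the stock concentration and your dilution arithmetic, and inspect the old tube for precipitate. Dissolve the unopened powder completely in DMSO and divide it into single-use aliquots.
2. Plate astrocytes at equal density for four conditions: vehicle, 100 nM thapsigargin, thapsigargin with 500 nM old ISRIB, and thapsigargin with 500 nM fresh ISRIB. Running the stocks side by side matters most, since it separates a bad tube from a bad day.
3. Match DMSO across wells, add the compounds on the same schedule, and harvest at six hours. Lyse promptly on ice with protease inhibitors, because ATF4 turns over quickly.
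4. Run equal amounts of protein on one gel, take an unsaturated exposure, and normalize ATF4 to total protein.
5. Calculate each stock's reversal as (thapsigargin − thapsigargin with ISRIB)/(thapsigargin − vehicle). Repeat with independent cultures.

If only the fresh stock lowers ATF4 substantially, discard the old one. If both do, your first run probably had a dosing or handling error. If neither does, review the drug preparation, the thapsigargin concentration, and the identity of the band. Once a stock reliably suppresses ATF4, you can start the secretion project with it.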